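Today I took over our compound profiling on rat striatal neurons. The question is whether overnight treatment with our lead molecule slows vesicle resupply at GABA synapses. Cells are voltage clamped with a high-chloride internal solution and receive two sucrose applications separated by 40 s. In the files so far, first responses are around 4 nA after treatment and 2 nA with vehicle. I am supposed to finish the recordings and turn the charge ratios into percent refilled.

The treated currents are twice as large, which could make the compound look guilty. Sucrose can push access resistance up between applications, and an identical rise takes proportionally more from a larger response. Doubling is plausible but poorly established, so I will check here, dividing a 5 mV test step by its capacitive peak immediately before each application. If current times uncompensated resistance is appreciable against the driving force, I will match amplitudes with a partial, slowly dissociating antagonist. My summary will state recovery relative to vehicle, without claiming percent refilled.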